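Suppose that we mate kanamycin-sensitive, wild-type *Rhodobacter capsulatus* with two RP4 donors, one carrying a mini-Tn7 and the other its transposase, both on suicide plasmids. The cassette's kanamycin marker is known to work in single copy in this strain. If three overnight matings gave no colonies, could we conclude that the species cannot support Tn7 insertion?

A silent marker is the obvious suspect, but this one works in single copy. The difficulty lies in inferring inability from a test that first requires several things to be delivered. Whenever delivery and activity share one readout, poor delivery looks like no activity, and repetition does not separate them. Here the colony count combines two transfers with transposition, so we might wrongly dismiss a workable host.

Wild-type *R. sphaeroides* shows the danger. It can give no colonies by this procedure, yet yields integrants when a conjugal helper strain joins the already transfer-proficient donors. That effect is unexplained. Expressing the transposase in advance also improves its recovery substantially.

Whether *R. capsulatus* behaves likewise must be tested. Repeat the mating with a counterselectable pEVS104 helper, using 400 µL per 1 mL of recipient, both at OD600 3. Also try a recipient expressing tnsABCD from a curable pBBR1 plasmid. Plate everything, and test any colonies by PCR across the glmS junction, since one confirmed insertion would refute the conclusion.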